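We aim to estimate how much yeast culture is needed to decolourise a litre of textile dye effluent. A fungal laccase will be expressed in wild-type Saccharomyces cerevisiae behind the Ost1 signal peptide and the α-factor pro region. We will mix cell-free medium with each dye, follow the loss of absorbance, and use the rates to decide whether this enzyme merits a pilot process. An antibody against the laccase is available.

Decolourisation per millilitre of medium depends on how much enzyme is secreted, so an unsuitable leader can make a good laccase look poor. The proposed hybrid cannot be presumed best. With monomeric superfolder GFP in this host, it secretes less than Ost1 alone, which already secures ER entry. Outcomes vary by protein and laboratory, and whatever gives Ost1 that ability, our choice will rest on measured laccase yield.

Before fitting dye rates, we will therefore compare Ost1 alone, the hybrid and the complete α-factor leader in a few clones each at matched copy number. Medium and cell extracts will be immunoblotted for quantity and size, after deglycosylation if glycans obscure processing.

Should all yields be low, we will locate the enzyme by immunofluorescence. Only a vacuolar signal will prompt a trial of Vps10 lacking domain 1, a change that helps GFP and may or may not help laccase.

The pilot decision will use dye rates from the strain secreting the most correctly processed enzyme under the intended culture conditions.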